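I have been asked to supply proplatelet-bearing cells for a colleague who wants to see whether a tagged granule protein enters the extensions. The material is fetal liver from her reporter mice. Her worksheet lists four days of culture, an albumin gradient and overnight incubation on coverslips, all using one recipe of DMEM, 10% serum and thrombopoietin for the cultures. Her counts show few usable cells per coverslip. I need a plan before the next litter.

What catches my eye is that the enriched cells go back into serum. That suits the endomitotic cycles of maturation, but proplatelets emerge almost exclusively in G1. Taking serum away seems to arrest mature cells there, which should give her more to photograph within 24 hours.

I'll keep the initial culture in 10% serum with 50 ng/mL thrombopoietin, since starving early might cost ploidy. I'll have warm, serum-free DMEM waiting beside the gradient so I can wash and resuspend immediately. If we later use marrow, I'll add 100 U/mL hirudin during growth, but the starvation step works without that usual requirement.

The supporting evidence comes from one group, and findings elsewhere are mixed. I'll therefore split three independent preparations between her medium and mine, with identical thrombopoietin, and image hourly. I want the percentage bearing proplatelets, plus raw counts and viability, because dead round cells washing away could fool me.

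Starvation also makes tips smaller and more numerous. I'll keep some coverslips in serum for anything she wants to say about shape.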